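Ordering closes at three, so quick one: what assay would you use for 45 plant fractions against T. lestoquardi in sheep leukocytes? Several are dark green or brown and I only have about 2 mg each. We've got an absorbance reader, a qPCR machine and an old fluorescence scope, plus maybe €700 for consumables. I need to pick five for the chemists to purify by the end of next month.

I'd count DAPI-stained parasites on your scope, with WST-8 (CCK-8) on your absorbance reader for host toxicity. Theileria load can fall while host cells keep growing, so WST-8 alone could miss a good fraction. That's uncertain for T. lestoquardi, but 45 are few enough to count. Order DAPI mountant, coated slides, fixative, about 1,000 WST-8 tests, 96-well plates, buparvaquone, Giemsa, trypan blue and concanavalin A, which should roughly fit your budget. Giemsa will do if the scope lacks a DAPI filter or pigments fluoresce.

1. Dissolve the fractions at 20 mg/mL in DMSO, giving about 100 µL each, and freeze aliquots.
2. Check seeding density, starting around 10,000 cells per 100 µL. Screen at 5 and 50 µg/mL in triplicate for 72 hours, with 0.25% DMSO and 50 ng/mL buparvaquone controls.
3. For every fraction, wash, fix and stain cells from parallel wells at the highest dose leaving intact cells. Count parasite nuclei per cell in at least 50 cells.
4. Add 10 µL WST-8 and read at 450 nm immediately and after 2 to 4 hours, using the increase to remove background colour. Also subtract the increase in cell-free wells containing each fraction, because polyphenols can reduce the dye and hide toxicity.
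5. Run dilution series on the ten that lower parasite counts most, alongside uninfected sheep blood mononuclear cells stimulated with concanavalin A. Arrange the blood now.
6. Pick five on repeatable antiparasitic potency and selectivity, ideally tenfold or better, whether or not the infected cells stop growing.

For fractions too dark or reactive to correct, use trypan blue counts for toxicity. I'd keep qPCR of parasite relative to host DNA for the finalists, since it costs more and DNA lingers after parasites die.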